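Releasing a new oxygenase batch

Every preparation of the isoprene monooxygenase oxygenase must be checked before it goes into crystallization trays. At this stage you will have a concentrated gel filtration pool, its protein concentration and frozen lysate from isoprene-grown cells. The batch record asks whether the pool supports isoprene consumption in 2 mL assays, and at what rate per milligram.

1. Put 6.6 mg of lysate protein in each assay, because this fixes the supply of reductase, ferredoxin and coupling protein.
2. Silence the native oxygenase with 1% headspace propyne, 5 mM NADH and 5 mM DTT for 15 minutes at pH 7. Exchange the headspace to protect the incoming enzyme.
3. Add 0, 0.165, 0.33, 0.66 or 1.32 mg of oxygenase, bracketing 0.1 mg per mg of lysate protein. This step matters most. A ratio of just 0.25 can make a sound batch appear inactive, probably because surplus oxygenase sequesters partners. The optimum is poorly established, so titrate every batch.
4. Include a buffer blank for leaks, and mock-treated lysate with and without the top dose to expose inhibition.
5. Add 200 ppmv isoprene, equilibrate at 30 °C and start with NADH. Sample every 3 minutes for 15 minutes to obtain slopes.
6. Record (rate − zero-dose rate) / mg added, using only the proportional range, since higher doses understate activity.
7. Before rejecting a batch, retry with less oxygenase or with equimolar ferredoxin and coupling protein, which can relieve a partner shortage.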